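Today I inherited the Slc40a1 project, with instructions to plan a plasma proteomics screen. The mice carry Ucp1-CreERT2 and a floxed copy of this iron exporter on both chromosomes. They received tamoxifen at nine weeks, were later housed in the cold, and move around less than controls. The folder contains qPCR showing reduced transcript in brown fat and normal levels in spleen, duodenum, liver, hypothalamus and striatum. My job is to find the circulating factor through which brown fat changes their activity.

The screen assumes that the behavior starts in brown fat, and I can't conclude that from this panel. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells. The plexus helps handle brain iron, so I have an alternative explanation that neither brain sample tests.

I could add organs, but I would still be guessing where to look. Whole-brain RNA won't rescue me either. Losing a fraction f of a transcript shifts qPCR by −log2(1 − f) cycles, so a 2% loss gives an invisible 0.03 cycles. I need to see where Cre acts before choosing what to dissect.

1. I'll cross our exact inducible driver to Rosa26-tdTomato. A map of constitutive Ucp1-Cre would not substitute.

2. I'll reproduce our induction age, tamoxifen schedule and temperatures. Cre-negative mice will show background fluorescence, and uninduced carriers will show leakiness.

3. I'll scan organs broadly under the fluorescence stereomicroscope, then section them to identify labeled cells. Above all, I must include the ventricles with the plexus intact.

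4. In our floxed mice, I'll dissect each candidate site separately and run PCR for recombined Slc40a1, or use an in situ probe against the deleted exon. The reporter may recombine more easily than our allele.

5. I'll measure the transcript in white fat after cold exposure. It may be unchanged despite browning, because Cre expression has to overlap with tamoxifen.

6. If deletion turns up at a site that could affect activity, I'll ask for an independent driver or local deletion in brown fat before we pay for proteomics.

I shouldn't overstate this. The plexus evidence is slim and qualitative, it demonstrates neither target loss nor a physiological effect, and the driver remains highly selective for brown fat. For now, my proposal will list the tissues tested and say that reporter recombination has been described in a small fraction of choroid plexus cells, which we have not examined.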